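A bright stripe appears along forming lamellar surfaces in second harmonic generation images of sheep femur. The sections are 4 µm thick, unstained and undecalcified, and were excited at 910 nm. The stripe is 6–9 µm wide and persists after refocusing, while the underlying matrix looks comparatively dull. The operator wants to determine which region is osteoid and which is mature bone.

Such stripes can arise when deep osteoid, whose collagen seems ordered despite having few fibrils, outshines the densely fibrillar bone beneath it. Mineral may dampen the bone's signal. Equating brightness with maturity therefore reverses the regions. Image the same section by backscattered electrons and match the two pictures at osteocyte lacunae, since their outer edges may not correspond. Treat the bright border with little or no mineral as probable deep osteoid, and draw the mineralization front from the backscatter image. This pattern rests on little evidence, so confirm it in each animal.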